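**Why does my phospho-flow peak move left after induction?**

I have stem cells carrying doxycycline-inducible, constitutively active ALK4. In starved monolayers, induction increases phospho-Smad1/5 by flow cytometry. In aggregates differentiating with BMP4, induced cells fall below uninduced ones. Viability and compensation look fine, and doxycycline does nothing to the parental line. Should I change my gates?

**Best answer:** The shift may be real. Each cell's fluorescence combines ALK4's direct output with its remaining BMP4 response. Abundant ALK4 can shrink that response, probably by taking up type II receptors that both pathways use. Your starved monolayers had hardly any response to shrink.

Compare induction without BMP4 to estimate the gain, and with BMP4 to expose the loss. Then repeat with extra ACVR2A, including uninduced cells carrying ACVR2A alone. If the deficit disappears, partner competition is plausible, although you may also have amplified ALK4's output.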